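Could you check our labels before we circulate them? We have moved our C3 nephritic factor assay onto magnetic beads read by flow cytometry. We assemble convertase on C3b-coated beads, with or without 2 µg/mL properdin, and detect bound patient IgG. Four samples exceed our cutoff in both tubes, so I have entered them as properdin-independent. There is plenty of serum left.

Such signals arise whenever enough antibody binds, and antibodies whose stabilizing activity properdin suppresses often still bind at this subphysiological dose. Leave the subtypes undetermined for now.

Mix each serum equally with normal serum and follow convertase decay hemolytically, with and without a properdin inhibitor, against matching healthy controls. Stabilization in both conditions means independent, only with active properdin means dependent, and only under blockade means inhibited. For support, titrate properdin on your beads from zero to beyond 4 µg/mL. Compare half-maximal inhibition with functionally typed references, since no validated threshold exists.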